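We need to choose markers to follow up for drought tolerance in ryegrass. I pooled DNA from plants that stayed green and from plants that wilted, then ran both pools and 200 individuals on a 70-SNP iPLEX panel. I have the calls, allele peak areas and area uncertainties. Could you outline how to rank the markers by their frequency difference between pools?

Subtract each peak's uncertainty from its area before ranking anything. Absent alleles often register some area, and subtraction can tighten homozygotes while scarcely moving heterozygotes. With corrected areas x (A) and y (B), drop totals below about 3, zero any negatives, and calculate p = atan2(y, x)/(π/2) in radians.

Interpolate pools between each SNP's AA, AB and BB means, treated as 0, 0.5 and 1, clamping outside them. Correcting only heterozygote imbalance leaves differences compressed wherever homozygotes sit inward. Then rank the absolute differences.

Evidence for subtraction is thin, so compare cluster plots before and after, especially for rare alleles.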